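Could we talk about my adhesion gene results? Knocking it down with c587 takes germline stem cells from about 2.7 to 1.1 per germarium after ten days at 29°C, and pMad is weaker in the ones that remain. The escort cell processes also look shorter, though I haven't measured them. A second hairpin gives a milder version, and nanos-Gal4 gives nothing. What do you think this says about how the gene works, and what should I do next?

My best guess is that the gene supports BMP signaling or stem cell anchorage from cap cells, escort cells or both. c587 RNAi can deplete cap cells even though they show no GFP, probably because a little Gal4 makes enough hairpin. The second hairpin supports specificity, and the nanos result fits, provided that hairpin works in the germline, where long hairpins often don't.

I wouldn't yet blame the shorter processes. Losing escort cell wrapping typically expands BMP signaling and accumulates undifferentiated cells, the opposite of your result. The processes could also be retracting because there are fewer cysts to wrap.

Cap cell depletion may vary with hairpin and protein, so first stain for yours on your ten-day schedule, comparing cap cells with control cap cells.

Next, run a time course at 0, 3, 5 and 10 days, with tub-Gal80ts and rearing at 18°C, since c587 is also active during niche development. This may not spare cap cells, so stain again. Score about 50 germaria per group blind, alongside driver-only controls at 29°C. Stain for Hts, pMad, Lamin C and E-cadherin across samples, and measure processes with membrane GFP.

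If pMad falls while stem cells are still attached, pursue signaling with Dad-lacZ and bam-GFP. If detachment or junctional E-cadherin loss comes first, anchorage is likelier. If cap or escort cells disappear first, check Dcp-1 for cell death. A defect already present at day 0 suggests leaky knockdown during development.

Then compare bab1-Gal4, which is strong in cap cells, with a more escort-specific driver to locate the requirement, confirming by staining which cells each depletes. An RNAi-resistant rescue would secure the result.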